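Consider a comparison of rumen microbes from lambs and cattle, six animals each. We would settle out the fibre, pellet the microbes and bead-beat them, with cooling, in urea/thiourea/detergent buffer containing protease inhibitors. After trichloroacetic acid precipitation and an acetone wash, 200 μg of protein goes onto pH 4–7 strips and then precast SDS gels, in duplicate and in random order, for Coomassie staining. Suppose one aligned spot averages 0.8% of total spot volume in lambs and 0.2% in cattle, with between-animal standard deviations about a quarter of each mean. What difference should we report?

The first loss occurs when the fibre settles, taking attached microbes and some large protozoa with it. This is substantial, but it chiefly defines the material being compared, which is the liquid-associated community. Some feed and host protein may also pellet, so the spot needs identification before being assigned to a microbe.

Cooled bead-beating with denaturants and inhibitors limits proteolysis and carbamylation. Precipitation and redissolving then lose some protein, and the strips exclude proteins focusing outside pH 4–7. Shared losses largely cancel in the comparison. To create the whole difference, recovery of this spot relative to the rest would have to differ fourfold between hosts, which is unlikely with identical handling.

Plant phenolics can survive precipitation and cause streaking or background that distorts spot volumes. However, an aligned spot with only 25% variation between animals suggests adequately resolved gels.

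The result to report is a fourfold higher relative abundance in lambs, 0.8% against 0.2%, or a difference of 0.6 percentage points. With duplicates averaged and six animals per group, approximate 95% intervals are 0.4–0.8 points for the difference and 2.9–5.5 for the ratio. This describes the spot's share of resolved protein in the liquid-associated fraction, and could reflect community composition, expression or both, with diet and age contributing alongside host species.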